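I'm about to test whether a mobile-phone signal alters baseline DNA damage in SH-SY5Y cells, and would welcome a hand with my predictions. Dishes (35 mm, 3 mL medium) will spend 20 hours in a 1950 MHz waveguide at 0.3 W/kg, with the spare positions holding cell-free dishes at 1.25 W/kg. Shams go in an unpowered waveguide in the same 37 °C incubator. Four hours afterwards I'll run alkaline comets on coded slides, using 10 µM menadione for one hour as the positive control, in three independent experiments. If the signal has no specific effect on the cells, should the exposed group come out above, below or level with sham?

The main way you could get a difference without a specific effect is heating, since only one waveguide is powered. At 0.3 W/kg, your 3 mL of medium absorbs about 0.9 mW. A 35 mm dish loses very roughly 20 to 30 mW per degree to its surroundings, so it should settle a few hundredths of a degree above ambient. It reaches that balance within tens of minutes, and the heat does not keep accumulating over 20 hours.

The cell-free dishes deserve counting too, because they share the chamber. Each absorbs about 3.75 mW and might run roughly 0.1 to 0.2 °C warm, with only part of that rise reaching your cultures. Even with several of them and modest ventilation, I would expect the cells to be within a tenth or two of a degree of sham. A thermal change in comet results would probably take a sustained rise of a couple of degrees or more, so you have about a tenfold margin. A fibre-optic probe reading in a dummy dish in each waveguide would document that.

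The four-hour delay also allows repair of transient strand breaks. That limits a negative finding to damage that persists or is still being generated, but it cannot create a difference between groups when there was none to begin with. Your shams share the incubator and the same kind of enclosure, which covers the main environmental influences.

You should expect the exposed group to come out level with sham, within experimental scatter. Both should show low baseline damage, probably a few percent tail DNA, with menadione clearly higher. Warming at these powers is too small to give you a reason to predict a shift in either direction.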